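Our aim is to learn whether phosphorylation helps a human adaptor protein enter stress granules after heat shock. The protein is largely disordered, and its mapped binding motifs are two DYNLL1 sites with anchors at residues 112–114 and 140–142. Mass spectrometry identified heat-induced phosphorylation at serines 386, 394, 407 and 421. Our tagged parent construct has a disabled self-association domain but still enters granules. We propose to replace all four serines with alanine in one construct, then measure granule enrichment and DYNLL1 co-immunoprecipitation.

The four substitutions will be made together as proposed. An alanine mutant can mislead when a changed residue lies within the segment that a partner grips, because binding may then weaken regardless of phosphate. For DYNLL1, that segment is roughly eight residues long and extends mainly upstream of the anchor. Here the nearest serine lies more than 240 residues beyond the second anchor, so no site needs to be held back.

1. We will introduce the four alanines into the parent and sequence the whole insert.
2. We will express parent and mutant in cells lacking the endogenous adaptor, and confirm by immunoblotting that both are full length and similarly abundant.
3. We will confirm that our heat treatment induces phosphorylation of the parent, since the comparison is uninformative if the kinase has not acted.
4. We will image both lines before and after heat shock with identical settings, outlining granules with an independent marker. For each cell, enrichment will be mean adaptor intensity inside granules divided by mean intensity in the surrounding cytoplasm, after background subtraction.
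5. We will measure DYNLL1 co-immunoprecipitation under both conditions, normalizing to the amount of adaptor recovered.
6. We will score images blind to genotype, treat independent experiments as the replicates, and report the difference between mutant and parent with a confidence interval.

If enrichment is preserved, we will conclude that these four sites are dispensable for granule entry under these conditions. If it falls while expression is normal, we will conclude that the sites contribute as a group, which supports a role for their phosphorylation. We will then follow the usual course of inhibiting the responsible kinase to see whether the parent behaves like the mutant, and making single substitutions to find which serines matter most.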